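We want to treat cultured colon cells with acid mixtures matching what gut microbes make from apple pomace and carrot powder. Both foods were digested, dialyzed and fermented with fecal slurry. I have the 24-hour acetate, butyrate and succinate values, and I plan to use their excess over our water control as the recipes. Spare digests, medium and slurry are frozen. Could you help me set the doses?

Correct the recipes before dosing, or you may credit microbes with food acids that outlasted dialysis. Assay your frozen materials, including the control preparation. For each food and acid, estimate the initial level by multiplying each component's concentration by its volume fraction and summing.

Base each dose on (food endpoint − food start) − (control endpoint − control start). An acid that fell from a high start showed no net production, however large its final excess. Mark these doses as estimates, and next time sample every culture directly after inoculation.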